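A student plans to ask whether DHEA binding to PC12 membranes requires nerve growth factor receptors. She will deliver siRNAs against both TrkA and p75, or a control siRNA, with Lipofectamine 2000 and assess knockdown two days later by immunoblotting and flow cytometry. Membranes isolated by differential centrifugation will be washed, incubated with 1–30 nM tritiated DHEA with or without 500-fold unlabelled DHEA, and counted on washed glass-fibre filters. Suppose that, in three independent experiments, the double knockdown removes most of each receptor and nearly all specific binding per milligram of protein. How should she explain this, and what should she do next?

Let's begin with what we count: tritium left on a washed filter. DHEA dissolved in lipid or stuck to glass contributes, but is largely unaffected by cold competitor and subtracts out. The remainder reflects saturable sites.

Could transfection itself destroy those sites? Lipofectamine can disturb membranes, but it would have to remove nearly all binding two days later while sparing control cells given the same reagent. That doesn't hold up. Simple cell loss also fails as an explanation, because we normalise to protein. If the receptors were irrelevant, we would expect similar curves from both preparations.

Could knockdown remove a different binding protein, through an off-target effect or altered receptor signalling? Near-complete off-target loss is unlikely, but an associated or receptor-dependent protein remains possible, since the counts don't identify what holds the steroid.

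We should conclude that most high-affinity DHEA binding in these membranes requires TrkA, p75 or both, most simply because they form the sites. Next she should knock down each separately, compare Bmax and Kd, and confirm with independent siRNAs or resistant rescue constructs. Expressing each in receptor-negative cells would test sufficiency, and binding to purified receptor would test direct contact.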